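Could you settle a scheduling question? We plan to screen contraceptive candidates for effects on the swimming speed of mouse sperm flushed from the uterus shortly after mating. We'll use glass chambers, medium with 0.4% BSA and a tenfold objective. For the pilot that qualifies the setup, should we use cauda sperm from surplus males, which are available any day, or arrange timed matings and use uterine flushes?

Your first option approves the apparatus with a stand-in. That works only if the stand-in can fail in the same ways as the real sample, and cells collected at different stages needn't behave alike at a surface.

Cauda sperm barely stick in albumin, so they would pass your chamber easily. Ejaculated sperm are much stickier, probably because of accessory gland secretions. Held by the head and still beating, they would register as slow swimmers, and a compound that increased adhesion could become a false hit.

Arrange the matings. Expect something like three quarters of fresh ejaculated sperm to attach to glass even with BSA, and use the pilot to find a surface that prevents it. Start by coating slide and coverslip with 0.5–1% agarose, dried thin and rehydrated at 37°C. Divide one fresh flush between that and uncoated glass, and watch for fixed heads with moving tails. Accept the coating at about 10% attachment or less, provided beating is unimpaired. If it fails, look for gaps or try poly-HEMA.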